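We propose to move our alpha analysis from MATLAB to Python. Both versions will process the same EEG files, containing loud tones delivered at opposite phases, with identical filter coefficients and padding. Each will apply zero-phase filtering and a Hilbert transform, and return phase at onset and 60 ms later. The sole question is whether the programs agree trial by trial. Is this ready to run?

Review. Differing library defaults are the usual hazard, but you have matched coefficients and padding.

I did pause over reading phase just ahead of a large response with a filter that uses future samples. Conditions correctly opposed at onset can then look about 40° apart at 60 ms, versus 170° by a causal estimate, probably because the evoked response spreads backward. That can be mistaken for failed targeting.

To mislead, however, those angles must be interpreted as evidence about the brain or the trigger. You ask only whether two programs do the same arithmetic on the same input. Any collapse will appear equally in both if the port is faithful. Run it as written, and compare the outputs by their circular difference on each trial.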